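When does a specific marker stop being specific? In young worms, the rab-3 promoter drives genes in neurons. As the animals age, it can drive them in the gut as well, so an apparently neuronal effect on lifespan might arise in either tissue.

In cell reprogramming, markers borrowed from nervous tissue are used to recognise new myelin-forming cells. Rat fat stromal cells express several before any treatment, which exaggerates success. Each marker seemed exclusive only within the range first examined.

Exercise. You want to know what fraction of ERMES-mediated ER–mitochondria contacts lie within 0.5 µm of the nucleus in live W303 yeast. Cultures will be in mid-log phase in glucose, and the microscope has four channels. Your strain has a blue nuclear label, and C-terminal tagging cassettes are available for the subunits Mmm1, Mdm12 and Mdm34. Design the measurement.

Solution. Some marker must represent the structure, and everything else it labels will enter the tally unless independently excluded. The tagged subunit corresponds to the promoter or stain, and clusters outside contacts correspond to gut or unconverted cells. Including them would add false contacts and could shift the fraction either way.

The analogy cannot tell you which subunit to avoid. It is an observed, unexplained fact that C-terminally tagged Mmm1 forms foci apart from mitochondria and other subunits in about a quarter of cells, while growth and average counts can remain normal. Therefore tag Mdm12 or Mdm34 at the endogenous locus, and add a mitochondrial matrix marker. Acquire whole-cell stacks at 0.2–0.3 µm intervals. Inspect individual slices, accepting adjacency because foci sit on the mitochondrial surface, and measure nuclear distances only for foci that qualify.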